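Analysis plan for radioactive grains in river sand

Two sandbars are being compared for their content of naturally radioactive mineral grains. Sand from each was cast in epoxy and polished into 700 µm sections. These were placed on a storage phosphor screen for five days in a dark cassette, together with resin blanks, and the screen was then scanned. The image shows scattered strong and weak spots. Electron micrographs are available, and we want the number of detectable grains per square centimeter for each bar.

Count the discrete spots above background, applying one detection rule to both sandbars. Set that rule from the resin blanks and the local background before comparing sites.

Weak spots in sections this thick would need extra scrutiny in a high-voltage gas detector. There, surface air pockets and dust can create false hotspots, probably by charging and discharging, and each spot's counts must be checked over time. These sections were exposed on a phosphor screen, which involves no gas under high voltage, so that cause is absent. There is no reason to seek time profiles or to thin the sections on that account.

Proceed by subtracting background, marking the qualifying spots, and dividing their number by the exposed sample area. Register the scan to the micrographs, and check the composition of representative grains by elemental mapping. Note any spots that might cover several neighboring grains.

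Report the density for each bar with its counting uncertainty, exposure time, section thickness, and detection rule. Describe the values as detectable grains, because weak or deeply buried sources can be missed.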